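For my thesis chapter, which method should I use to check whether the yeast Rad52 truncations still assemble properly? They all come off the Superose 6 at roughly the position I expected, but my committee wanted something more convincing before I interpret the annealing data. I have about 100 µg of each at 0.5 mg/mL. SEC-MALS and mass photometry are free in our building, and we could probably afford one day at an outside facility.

Use mass photometry. It needs less than a microgram per construct and shows the mass of each species present, whereas Superose 6 position also depends on shape, which matters because much of the Rad52 C-terminus is disordered. SEC-MALS could use most of each sample in one run.

I'd run the whole set in one session, with full-length protein as the reference:

- Spin the stocks for ten minutes and use filtered annealing buffer, without BSA or detergent and with little or no glycerol. Check the buffer alone first.
- Calibrate that day with standards spanning the expected masses, such as BSA and thyroglobulin.
- Start at 100 to 200 nM monomer in the drop, which gives roughly 10 to 20 nM rings, and record three 60-second movies from separate dilutions.
- Repeat near your annealing concentration if the count rate allows, both immediately and after 20 minutes, to see whether the rings survive dilution.

Divide each peak mass by that construct's monomer mass, including any tag. Yeast Rad52 is a decamer by cryo-EM, although older papers describe heptamers. A dominant peak with about the same subunit number as your full-length protein is good evidence of normal assembly, but I wouldn't claim to distinguish ten subunits from eleven.

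Monomers below about 30 to 40 kDa may be invisible, so a missing monomer peak doesn't prove that a short construct is fully assembled. The histogram also counts particles, so equal monomer and decamer peaks mean that about 90% of the protein is in rings.

If a construct dissociates or looks ambiguous, inject about 50 µg on SEC-MALS to see whether it assembles at higher concentration. Spend the outside day only if your committee wants to see actual rings, in which case negative-stain EM at 20 to 50 µg/mL is the best choice. Otherwise, stacked mass histograms beside your Superose traces should make a convincing figure.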